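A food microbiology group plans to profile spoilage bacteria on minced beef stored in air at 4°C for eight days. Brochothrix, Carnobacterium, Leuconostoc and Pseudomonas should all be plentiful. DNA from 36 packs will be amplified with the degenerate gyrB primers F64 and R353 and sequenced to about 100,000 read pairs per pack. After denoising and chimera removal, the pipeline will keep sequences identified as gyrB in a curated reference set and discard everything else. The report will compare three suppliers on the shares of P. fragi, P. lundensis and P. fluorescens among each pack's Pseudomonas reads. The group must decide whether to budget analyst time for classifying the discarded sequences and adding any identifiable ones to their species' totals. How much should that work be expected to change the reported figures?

Discarding everything other than gyrB assumes that the rejected reads are mostly junk, which may not hold with degenerate primers. The paralogue parE, encoding a topoisomerase IV subunit, shares conserved motifs with gyrB and can be co-amplified, particularly from Firmicutes. With Brochothrix, Carnobacterium and Leuconostoc plentiful, the discarded fraction could be large and readily identifiable, and restoring it could appreciably change a whole-community profile.

The report, however, uses shares within Pseudomonas. Reads restored to those three other genera enter neither the numerator nor the denominator, so they cannot move the figures, however numerous they are.

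They could still cost precision by consuming sequencing capacity. Yet even if retained Pseudomonas reads were only a tenth of the output, there would be 100,000 × 0.1 = 10,000 per pack. The largest counting standard error on a share would be √(0.5 × 0.5 / 10,000) = 0.005, or half a percentage point, probably well below the variation between packs.

Pseudomonas also carries parE, so some of its own reads could be recovered. These primers should favour its gyrB, though, and any parE would count the same organisms again. Proportional additions would leave the shares unchanged, while uneven additions would introduce a second amplification bias rather than improve accuracy.

The remaining risk is that real Pseudomonas gyrB is rejected because a strain is missing from the references. All three species are well characterised, and a new variant should still be recognised as gyrB unless the filter demands near-exact matches, which nothing here suggests.

The work should therefore change the reported shares negligibly, probably by about a percentage point or less, and leave the supplier comparison intact. Confidence in that conclusion is high, and the group should keep its pipeline without budgeting the extra analyst time.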